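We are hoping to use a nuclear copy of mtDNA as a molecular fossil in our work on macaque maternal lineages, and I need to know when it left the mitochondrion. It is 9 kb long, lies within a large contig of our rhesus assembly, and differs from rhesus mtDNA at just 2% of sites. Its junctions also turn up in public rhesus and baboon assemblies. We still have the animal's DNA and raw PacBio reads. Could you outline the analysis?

Hold off on converting that 2% into years. An insertion shared with baboons predates their split from macaques, which is hard to square with so little divergence. Your assembly may have substituted mitochondrial bases for the nuclear ones. If the real divergence is about 10%, a distance-based date would be fivefold too recent.

1. Retrieve the whole interior from each public assembly, since matching junctions establish only presence. Measure every copy against the same doubled rhesus mitogenome. This comparison matters most, because orthologues should give almost the same identity.

2. If yours is the high outlier, make a fresh consensus using only PacBio reads anchored in unique flanking DNA, or sequence flank-anchored amplicons. This also tests the suspected error directly. Without corroboration, label the identity unverified and the age possibly much older.

3. Using the confirmed sequence, drop the control region and keep alignments over 150 bp. Reconstruct a mitochondrial ancestor that predates the insertion, with age T. Where ancestor and modern mtDNA differ, count the fraction f of sites matching the modern base, then calculate (1 − f) × T. This suits insertions under about 10 million years old and above 80% identity.

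4. Give an interval, checked against the baboon split and a mitochondrial tree.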